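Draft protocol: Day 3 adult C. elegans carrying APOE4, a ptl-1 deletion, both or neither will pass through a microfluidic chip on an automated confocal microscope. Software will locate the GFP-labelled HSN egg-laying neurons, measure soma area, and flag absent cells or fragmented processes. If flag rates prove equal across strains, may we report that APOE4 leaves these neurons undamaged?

Comments: To be flagged, a cell must be both injured and in pieces or gone. Detectors with a double requirement lose whatever meets only the first, just as plaque assays miss phages that multiply without spreading through agar.

This software would pass every distorted but continuous axon, so equal rates could hide both harm and rescue. Fragmentation and loss sometimes track dysfunction by day 3, but not dependably.

Under manual epifluorescence scoring, kinked, hooked or elongated proximal axons track dysfunction and ptl-1 rescue. They mimic guidance defects but increase during adulthood. Whether they remain readable in a chip needs checking.

1. Give all imaging groups FUdR from mid-to-late L4.
2. Score axon path in 80–100 animals per strain, comparing a subset with slide-mounted worms.
3. Exclude soma area, which the deletion alone changes.
4. Retain degeneration flags separately, confirming absent cells by differential interference contrast.
5. Require each readout to rank strains much as internal hatching does in unsterilised siblings.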